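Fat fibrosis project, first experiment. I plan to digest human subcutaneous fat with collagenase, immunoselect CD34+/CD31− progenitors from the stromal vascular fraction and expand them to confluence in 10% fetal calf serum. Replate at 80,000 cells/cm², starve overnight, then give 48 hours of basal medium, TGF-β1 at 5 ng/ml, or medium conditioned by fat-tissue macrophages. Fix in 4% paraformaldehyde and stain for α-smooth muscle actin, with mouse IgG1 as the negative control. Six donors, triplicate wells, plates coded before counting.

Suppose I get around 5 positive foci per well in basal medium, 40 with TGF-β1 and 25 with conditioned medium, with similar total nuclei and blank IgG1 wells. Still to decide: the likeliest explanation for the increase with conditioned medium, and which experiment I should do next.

Let's imagine we concluded that macrophages turn progenitors into myofibroblasts and were wrong. What could blank IgG1 wells and similar nuclear counts have missed?

One candidate is smooth muscle cells carried through the isolation, since they would stain quite specifically. But they are largely CD34-negative, so selection depletes them, and any survivors are shared equally among the wells. Already positive cells should show up in basal medium too. To take us from 5 foci to 25, they would have to multiply or regain actin selectively within 48 hours in dense, starved cultures. A few could account for the basal foci, but they are a much less likely source of the increase than the abundant progenitors, which are known to respond to TGF-β1.

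We also count foci, so cells pulling together could make existing actin look brighter. Some clustering is likely at this density, but contraction is itself part of myofibroblast behaviour, and an actin immunoblot would separate induction from rearrangement. Finally, serum present only in the conditioned medium could supply TGF-β. That matters only if the base media differ, so we should collect it in the same basal medium.

Our likeliest explanation is therefore the straightforward one: soluble macrophage products push some progenitors towards a myofibroblast phenotype, probably through TGF-β1 or its relative activin A. The resemblance to the positive control doesn't identify the factor, so next we should block the pathway. We would repeat all three conditions with SB431542 at about 10 µM or vehicle, and test conditioned medium with anti-TGF-β, anti-activin A, both, or isotype antibody. Medium incubated without macrophages provides the baseline, and we would read phospho-SMAD2 at about an hour, then foci, actin and collagen I at 48 hours. We should expect the inhibitor to bring foci close to basal, with the antibodies showing how much each ligand contributes.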